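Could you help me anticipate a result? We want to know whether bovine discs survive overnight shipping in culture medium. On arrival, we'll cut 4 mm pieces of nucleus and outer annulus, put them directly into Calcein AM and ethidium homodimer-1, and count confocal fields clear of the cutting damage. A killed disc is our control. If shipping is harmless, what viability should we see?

Scalpel injury would be most people's worry, but your choice of fields covers that.

I'm more interested in the matrix between your reagents and your cells, because a shielded cell stays unlabelled however healthy it is. Mature cultured neurons can escape gene delivery vectors, probably thanks to their surrounding mesh, and digesting that mesh increases labelling. Your dense annulus could similarly hide survivors, and you'd blame the courier.

Expect as little as 3% in perfectly healthy outer annulus, with the nucleus looking better. Even in pieces that small, calcein misses live cells, probably through poor entry, while ethidium still finds dead ones. Pretreat with 1 mg/mL Collagenase P for 1 hour at 37°C, and healthy annulus should read about 90%. Your killed disc can't expose a failing live stain, so process a freshly dissected one too, and look for more than roughly 85% in each region.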